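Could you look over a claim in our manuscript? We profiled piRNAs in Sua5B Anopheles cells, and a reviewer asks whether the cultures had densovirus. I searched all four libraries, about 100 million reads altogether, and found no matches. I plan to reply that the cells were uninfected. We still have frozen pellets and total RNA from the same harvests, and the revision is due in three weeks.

Extract DNA from those pellets and test it by PCR for two densoviral regions before replying. Include a ribosomal protein gene, a positive control and a blank.

Your search cannot answer the reviewer, because densovirus can persist in one stock without leaving small RNAs while producing a strong signal in another. Such misses are known, although their rate is not.

If both regions are confirmed positive, report infection without a detectable small RNA response. If neither amplifies and the controls work, write "virus not detected." Without that test, the manuscript should call infection status undetermined.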